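A dark clump of nuclei can be the most thoroughly infected thing in a culture dish. Cells fused by a fluorescent reporter virus shine for a while, then lose their light as they die. Software that searches only for green files them with the cells the virus never reached.

Something similar threatens the sorting of microglia, the brain's immune cells. When they develop without the actin regulator Arp2/3, a subset loses much of a surface protein used to collect them. Nobody has proved why, but the pattern is shared: the most changed cells are the least recognisable.

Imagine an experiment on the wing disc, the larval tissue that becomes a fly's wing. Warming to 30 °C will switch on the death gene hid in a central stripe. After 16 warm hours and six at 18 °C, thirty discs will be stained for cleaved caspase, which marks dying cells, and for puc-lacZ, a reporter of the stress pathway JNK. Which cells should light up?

The design counts on cells to keep advertising their state after prolonged harm. Where harm removes the advertisement, the picture is dominated by those that suffered least. The reporter here stands where the green light and surface protein stood, and it too runs low in the hardest-hit cells, probably as a result of dying. Expect bright survivors beside faint dying cells, and with them the appealing but mistaken story that only survivors turn on JNK.

Dark clumps can be recovered by counting nuclei, but locating a dying fly cell won't reveal its earlier signaling. The remedy lies in timing, with a complication that neither comparison predicts: the reporter appears hours after caspase does, so dissecting straight after a short pulse shows almost no induction. Warm the larvae for six hours, return them to 18 °C for six more, and dissect alongside identically treated larvae lacking hid. The reporter then shows up among the dying as well as the living.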